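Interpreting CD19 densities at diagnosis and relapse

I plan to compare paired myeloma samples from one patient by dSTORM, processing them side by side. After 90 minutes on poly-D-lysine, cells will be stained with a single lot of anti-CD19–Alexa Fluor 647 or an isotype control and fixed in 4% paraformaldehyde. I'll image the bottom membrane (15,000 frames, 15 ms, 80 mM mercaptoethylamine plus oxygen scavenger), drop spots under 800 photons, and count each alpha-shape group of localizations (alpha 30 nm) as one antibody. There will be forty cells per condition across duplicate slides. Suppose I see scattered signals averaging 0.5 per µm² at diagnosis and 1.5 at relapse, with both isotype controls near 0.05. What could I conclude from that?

In dSTORM, each Alexa Fluor 647 molecule blinks repeatedly, so one antibody produces a small cloud of localizations. With at least 800 photons per spot, precision should be roughly 10 nm, and a 30 nm alpha shape is well suited to gathering that cloud into one group.

The count could go wrong if the grouping merged neighbours or split single antibodies. At 1.5 scattered signals per µm², however, the average nearest neighbour is roughly 400 nm away, and only about 2% of signals would have another within even 60 nm by chance. That little merging would slightly understate the increase. Occasional splitting would inflate both counts by about the same factor, because the antibody lot, buffer and settings are shared. To explain your result, each antibody would have to split into three times as many groups at relapse, which is implausible in samples processed side by side.

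You can therefore conclude that detectable surface CD19 is about threefold denser on this patient's myeloma cells at relapse. Subtracting the isotype background gives 0.45 and 1.45 signals per µm², a ratio of about 3.2. CD19 is also present at low density at diagnosis, where the signal is ten times the control.

Report the values as bound antibodies per µm² of bottom membrane, and plot all forty cells per condition by slide. That will show whether the whole population has shifted or a CD19-richer subset has expanded.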